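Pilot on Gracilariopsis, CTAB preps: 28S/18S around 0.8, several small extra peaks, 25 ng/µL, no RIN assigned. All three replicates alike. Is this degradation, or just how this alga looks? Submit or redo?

The extra peaks are probably just how the alga looks, since plastid rRNAs can defeat the RIN algorithm. A 28S/18S of 0.8 is borderline, as you'd like at least 1.0. Matching replicates could share a handling problem, and CTAB often gives less RNA, of poorer integrity, from agar producers like this.

1. Inspect the trace. Sharp peaks over a low baseline mean submit. A raised smear sloping towards small sizes, with blunted main peaks, means degradation.
2. If unsure, rerun an aliquot without heat denaturation. A recovered 28S suggests a natural hidden break.
3. Confirm the concentration by Qubit, since 25 ng/µL suits most library kits. Send the facility the traces and ask them to waive the RIN requirement.

If it's smeared or still doubtful, redo with a standard guanidine and silica column plant kit, which inactivates RNases quickly and avoids precipitation losses. Use the same powder, frozen until it meets the buffer, and choose the method with the better trace.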